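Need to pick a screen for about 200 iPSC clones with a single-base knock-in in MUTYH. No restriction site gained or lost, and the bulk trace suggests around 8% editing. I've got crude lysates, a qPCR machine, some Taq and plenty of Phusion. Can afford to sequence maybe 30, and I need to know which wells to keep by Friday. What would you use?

I'd use allele-specific SYBR qPCR, then sequence the hits. Use Taq, because Phusion's proofreading removes the discriminating mismatch.

1. Order edit-specific and wild-type primers today, each ending on the variant base with a deliberate mismatch third from the 3′ end, plus a common primer giving 100 to 200 bp.
2. Run a 58 to 66 °C gradient on bulk and parental lysates, and choose the widest Ct separation.
3. Screen 2 µl of 1:10 lysate with both pairs, ranking by edited minus wild-type Ct to cancel input differences.
4. Sequence the lowest 24 from Phusion amplicons primed outside the homology arms. Expect roughly 15 to 30 carriers.

If discrimination is poor, try high-resolution melting if your machine supports it. Freeze a replica plate in case sequencing slips past Friday.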